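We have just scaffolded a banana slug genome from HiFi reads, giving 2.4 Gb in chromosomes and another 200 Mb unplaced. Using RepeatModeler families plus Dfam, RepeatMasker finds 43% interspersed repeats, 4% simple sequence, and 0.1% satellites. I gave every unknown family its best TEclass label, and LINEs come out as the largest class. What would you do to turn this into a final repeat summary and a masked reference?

Your satellite figure may mostly reflect what these programs look for. Long arrays can evade both interspersed family discovery and the built-in short-unit search, so I would spend most of the effort there.

1. In a spare copy, turn interspersed repeats into Ns. Run Tandem Repeats Finder across its scaffolds in parallel, starting from `2 7 7 80 10 50 500 -d -h -l 10`. Use 2000 instead of 500 if that adds appreciable coverage on a test chromosome.
2. Merge the hits as zero-based BED intervals and take their union with RepeatMasker's. Union length over assembly length is your total. Give the extra tandem bases their own row. Their amount cannot be predicted from other slugs.
3. Feed the union and the original assembly to `bedtools maskfasta -soft`. Check that the additions mostly avoid coding exons with transcript support.
4. Summarize the unplaced 200 Mb separately. Check long, nearly repeat-free scaffolds for bacterial origin before counting them in the denominator.
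5. Mark the TEclass labels as provisional, since forced assignments may inflate LINEs. Compare with HiTE and publish class ranges even if the interspersed totals match.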